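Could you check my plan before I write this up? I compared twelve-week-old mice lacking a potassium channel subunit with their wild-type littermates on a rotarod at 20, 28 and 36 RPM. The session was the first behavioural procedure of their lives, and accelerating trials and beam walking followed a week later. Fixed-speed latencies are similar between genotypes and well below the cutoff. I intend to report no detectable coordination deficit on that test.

A hasty write-up saying that earlier practice might have hidden a deficit would misdescribe these mice. That problem arises when previous rod sessions, even on another protocol, let impaired animals catch up. Your fixed-speed session came first, and the following week's tests cannot have affected it.

Go ahead as planned. Compare latencies by genotype, speed and sex, accounting for repeated trials within each mouse, and give the genotype difference with its confidence interval. Report no detectable deficit at those speeds at twelve weeks. You need no additional cohort to say so.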